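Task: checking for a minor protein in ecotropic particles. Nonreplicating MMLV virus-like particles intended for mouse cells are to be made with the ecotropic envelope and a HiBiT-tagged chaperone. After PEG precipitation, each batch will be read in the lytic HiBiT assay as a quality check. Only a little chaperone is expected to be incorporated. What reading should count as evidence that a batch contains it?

Likely difficulty: A reading above buffer may not come from the tag. Concentrated MMLV particles bearing VSV-G give lytic signal when untagged, although buffer and unconcentrated medium from untransfected cells read negligibly. The level is about 1% of that from tagged VSV-G, which could be most of a minor protein's signal. It is not known whether ecotropic particles do the same, so test yours.

Check: Make three independent batches with untagged chaperone alongside three tagged batches, and precipitate them identically. Read equal volumes beside buffer, undiluted and at 10-fold and 100-fold dilutions, making sure the routine dilution is covered. If yields seem unequal, check them by p30 ELISA. Still compare the luminescence directly, as background has not been shown to scale with particle content.

Action: If untagged batches read near buffer or contribute a negligible share, proceed with the assay. If their share is substantial, use them as the baseline. Accept a batch as positive only when it clearly exceeds their spread, and confirm by immunoblot. Record batches that do not exceed it as not detected above untagged background.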